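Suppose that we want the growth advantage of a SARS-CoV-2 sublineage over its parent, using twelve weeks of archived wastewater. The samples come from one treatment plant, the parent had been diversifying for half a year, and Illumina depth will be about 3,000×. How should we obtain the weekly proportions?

Each proportion needs a reference for a group whose members differ. Impose a single reference, and departures from it get counted as the quantity being measured. Microscopists meet this when a mutation, for unknown reasons, shortens a fluorescent tag's lifetime, and a shared baseline turns that shift into apparent protein association.

Here the baseline would be a lineage barcode. Circulating genomes carry extra mutations, sometimes a neighbour's, so abundance can move either way. If that error changes over the weeks, it distorts the growth advantage.

Depth checks and bootstraps miss this barcode bias, so fit individual haplotypes first. Run WEPP with the full mutation-annotated tree for those weeks, including inferred ancestors. Merge haplotypes below 0.5% into their nearest candidate, refit, and then sum into nonoverlapping parent and sublineage groups.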